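How does an empty plot acquire a resident animal? A surveyor mistakes old droppings for fresh ones, or places a distant call inside the boundary. Each slip is uncommon, but across many visits they inflate occupancy. Weak evidence, gathered often enough, needs checking against unambiguous records.

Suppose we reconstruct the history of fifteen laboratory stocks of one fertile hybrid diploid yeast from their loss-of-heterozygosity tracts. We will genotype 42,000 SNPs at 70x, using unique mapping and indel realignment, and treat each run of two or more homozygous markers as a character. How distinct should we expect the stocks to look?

This search also offers thousands of opportunities for a rare slip to become a record. Heterozygous regions are the empty plots, and tiny tracts are the distant calls. Expect the stocks to risk looking more different than they are. Despite such sequencing, tracts below ten SNPs, chiefly those with two or three, can be artifacts, probably of diploid genotyping.

1. Start with characters supported by ten or more SNPs.
2. Obtain firmer records by sequencing all four spores of a tetrad from each of several stocks.
3. Reset the minimum to the smallest marker count from which every tested tract segregates 4:0.
4. Build the tree with that minimum, adding shorter tracts only when spores or Sanger reads confirm them.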